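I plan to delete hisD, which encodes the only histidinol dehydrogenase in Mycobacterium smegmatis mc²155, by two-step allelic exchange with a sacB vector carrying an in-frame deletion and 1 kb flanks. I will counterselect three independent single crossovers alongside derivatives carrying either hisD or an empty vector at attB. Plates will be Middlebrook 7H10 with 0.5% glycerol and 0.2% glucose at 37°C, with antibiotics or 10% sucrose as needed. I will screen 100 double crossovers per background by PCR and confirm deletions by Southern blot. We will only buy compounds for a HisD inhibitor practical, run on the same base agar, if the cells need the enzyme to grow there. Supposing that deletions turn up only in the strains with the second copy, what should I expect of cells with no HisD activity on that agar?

Your agar contains no histidine. The 7H10 base supplies ammonium and glutamate as nitrogen sources, and you are adding only glycerol and glucose. HisD carries out the last steps of histidine synthesis, and you have no second enzyme to do that job, so a cell without it can neither make histidine nor take it up from the plate.

Before leaning on the missing deletions, we should ask whether they could be missing for another reason. The flanks might recombine unevenly and favour a return to wild type, but the same flanks will have yielded deletions in the strains with a second copy. The integrated vector might affect recovery, but your empty vector covers that. Disrupting the downstream his genes is unlikely with an in-frame deletion, and rescue by hisD alone answers that concern. Three independent crossovers make one odd clone an unlikely explanation, and with 100 colonies screened, even a true deletion frequency of 5% would be missed less than once in a hundred tries.

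The counterselection plates do contain sucrose, which your practical will lack. For a cell envelope gene, I might worry that the mutant was merely sensitive to osmotic stress. Here, though, taking away sucrose provides no histidine. Nor should longer incubation uncover slow colonies. A newly formed mutant may divide a few times on inherited enzyme and histidine, but growth should stop as those are diluted, however long you leave the plates.

You might well recover the mutant by adding histidine, so this result would not make hisD essential on every medium. But your purchase depends only on this agar, which is the one you are testing. The result also would not tell you how quickly starved cells die, or whether a particular compound gets in and inhibits the enzyme fully.

If you see that pattern, I would be very confident that cells with no HisD activity will behave as histidine auxotrophs and fail to form colonies on your agar. Go ahead as planned, and take that outcome as meeting your condition for buying the compounds.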